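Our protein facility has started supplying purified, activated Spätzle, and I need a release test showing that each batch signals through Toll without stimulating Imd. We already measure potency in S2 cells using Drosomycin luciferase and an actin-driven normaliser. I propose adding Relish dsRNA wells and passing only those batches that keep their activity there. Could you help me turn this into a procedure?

That rule could reject clean protein. Spätzle-driven Drosomycin reporter activity in S2 cells can require Relish alongside Dorsal with no need for upstream Imd signalling. Base release on upstream knockdowns instead.

1. Calibrate with a trusted batch, since reports are mixed and added protein may behave differently from transfected Spätzle. Test MyD88, Dorsal and Relish dsRNAs, which should largely remove induction. Also test Dif, PGRP-LC, Imd, Tab2 and Kenny dsRNAs, which should largely preserve it.
2. Verify that the Imd-side dsRNAs inhibit an Attacin A reporter in cells given heat-killed E. coli for four hours.
3. Assay every batch on cells treated with GFP, MyD88 or Imd dsRNA, including buffer-only GFP wells.
4. Calculate R as luciferase over normaliser, then report 100 × R(knockdown) / R(stimulated GFP). Set acceptance limits from your calibration.
5. Pass batches whose activity falls towards the buffer level without MyD88 but persists without Imd. Hold any that lose activity on Imd knockdown, and investigate unintended stimulation, such as bacterial material in the preparation.

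Leave Relish out of the acceptance criteria, because dependence on it does not establish contamination.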